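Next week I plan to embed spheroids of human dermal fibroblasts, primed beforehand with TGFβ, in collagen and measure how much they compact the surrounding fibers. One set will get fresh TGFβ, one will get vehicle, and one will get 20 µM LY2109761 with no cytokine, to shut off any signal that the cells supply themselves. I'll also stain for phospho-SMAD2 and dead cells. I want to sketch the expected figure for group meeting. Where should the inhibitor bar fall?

My instinct is to draw it lowest, but I should draw it above vehicle. In preactivated dermal fibroblast clusters, 20 µM LY2109761 induces collagen remodeling through MEK–ERK, with no added TGFβ needed. Neither stain will warn me, since SMAD will be silent and the cells alive. I could easily mistake the drug's own effect for a lasting memory of priming.

The same compound suppresses TGFβ-induced remodeling at 2 µM. That suppression disappears above roughly 10 µM, a boundary too loose for simply halving my dose to be safe.

So the figure needs a concentration axis. I'll run 20, 6.7, 2.2 and 0.74 µM, each with and without TGFβ, and hold DMSO equal in all wells at 0.2% or less. The drug goes in 90 minutes before the cytokine, and I'll measure compaction at 72 hours, comparing each dose separately with its vehicle control.

For group meeting I'll sketch a dip near 2 µM and a rebound at the top, and I'll plan the blocking experiment around 2 µM.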